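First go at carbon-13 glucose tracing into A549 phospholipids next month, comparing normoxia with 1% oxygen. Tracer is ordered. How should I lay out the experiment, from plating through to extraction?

I'd adapt the cells to each oxygen level for 24 hours, then label for 24 hours. Run a small pilot at 0, 6, 24 and 48 hours first, since the glycerol backbone labels much faster than the acyl chains.

Seed about 100,000 to 150,000 cells per well in six-well plates and let them attach overnight, aiming for no more than 80% confluence at harvest. For each oxygen level, allow three labelled wells, one unlabelled control, and spare wells for cell counts and a hypoxia marker such as CA9. Use separate plates for each time point, and repeat the main experiment three times.

Assuming your tracer is uniformly labelled, add it at 10 mM to glucose-free, pyruvate-free DMEM with 2 mM glutamine and 10% dialysed serum. Use the same recipe with ordinary glucose during adaptation. Equilibrate the hypoxic medium and wash buffer at 1% oxygen overnight, then rinse once and add 2 to 3 mL per well, inside the workstation if you have one. Otherwise, swap quickly and regas immediately. Check residual glucose in the pilot, since hypoxic cells consume more. Delipidated serum increases acyl labelling if it proves weak, but can stress hypoxic cells.

To harvest, put plates straight on ice, rinse twice with cold saline and scrape into 1 mL of cold methanol. Transfer to glass, add deuterated lipid standards, 2 mL of chloroform and 0.75 mL of water, then vortex and spin at 1,000 g for five minutes. Dry the lower phase under nitrogen and store at −80 °C. Take a cell-free well through as a blank.

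Correct for natural isotope abundance and report pool sizes alongside enrichment. M+3 mainly reflects the backbone, while heavier species include acyl labelling. Hypoxic A549 make more of their fatty acids from glutamine, so less glucose labelling need not mean less synthesis.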